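A laboratory social stress test is meant to provoke rumination, so that treatments against it can be assessed. On a second visit it may provoke almost none, possibly because it is familiar, while volunteers still report stress. Balancing the order of treatments cannot bring the response back.

Flavopiridol is meant to hold a kinase inactive. In zebrafish larvae exposed for days, the kinase's target can regain its phosphate, perhaps through feedback, so late samples misrepresent inhibition. Each method is trusted to keep doing what it did at first.

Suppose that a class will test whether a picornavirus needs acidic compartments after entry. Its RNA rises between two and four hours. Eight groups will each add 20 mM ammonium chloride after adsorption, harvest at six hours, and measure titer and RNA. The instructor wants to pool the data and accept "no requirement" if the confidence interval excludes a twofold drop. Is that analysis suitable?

The analysis treats an old exposure as equivalent to a new one, although responsiveness often declines with experience of a treatment.

| Role | Stress test | Larvae | Infection |
|---|---|---|---|
| Challenge | Social stress | Flavopiridol | Ammonium chloride |
| Prior exposure | First visit | Earlier days | Hours before the rise |
| Misleading outcome | Little rumination | Restored phosphorylation | Normal yield |

The match is one of pattern, and no common mechanism is known. It warns that the class could agree closely and still underestimate sensitivity, because all groups share a schedule.

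A picornavirus can reach normal yield under continuous ammonium chloride yet lose titer, RNA and capsids when that dose is first given during exponential growth. The pooled interval would therefore describe only one schedule.

Have each group start separate cultures after adsorption and at one, two, three, four and five hours, with matched medium changes. Harvest at six hours and pool log10(treated/control) only within each start time. Accept "no requirement" only if none inhibits and vesicle neutralization is verified.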